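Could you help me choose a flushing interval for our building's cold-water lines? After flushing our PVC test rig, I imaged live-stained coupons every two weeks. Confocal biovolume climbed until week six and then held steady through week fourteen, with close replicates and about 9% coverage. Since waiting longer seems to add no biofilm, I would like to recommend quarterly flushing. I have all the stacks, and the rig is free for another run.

Your recommendation rests on that plateau, so test it first. Big clusters can take up stain only around the outside, even at your coverage. The software then misses their interiors in every replicate, and severalfold growth can pass unnoticed.

1. Reopen the stacks from each date and view the biggest clusters in XZ and YZ. Look for bright shells around dark centres, which projections conceal. If you find them, your biovolumes are minimum estimates.
2. Repeat the run, cutting each coupon in two. Image one piece. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool.
3. Measure total and intact cells by flow cytometry. Obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from the total. Convert each using concentration × pooled volume ÷ sampled area.
4. If these keep climbing after week six, schedule flushing for before they reach your acceptable limit.

Dark centres alone do not prove missed cells, because cavities can look similar. Until you have the counts, the flat curve cannot justify waiting three months.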